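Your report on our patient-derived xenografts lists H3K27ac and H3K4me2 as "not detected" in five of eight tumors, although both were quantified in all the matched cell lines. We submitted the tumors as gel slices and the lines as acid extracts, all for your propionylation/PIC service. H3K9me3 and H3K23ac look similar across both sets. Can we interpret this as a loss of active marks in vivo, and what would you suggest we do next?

No, these results do not establish a loss in vivo. "Not detected" means the signal fell below our detection threshold, and the likeliest explanation is the difference in preparation. In-gel digestion generally recovers less peptide, and tumors bring more background. Gel extracts can also label incompletely with the usual 1% PIC, splitting the signal between two forms. H3K27ac is scarce, and H3K4me2 sits on a short, hydrophilic peptide that is easily lost, especially when unlabeled. H3K9me3 and H3K23ac are far more abundant, so they can look normal in a weak sample.

The quickest check is for us to revisit the raw data, setting PIC as a variable modification to reveal unlabeled peptides. If the five tumors have the weakest signals for the other H3K4 and H3K27 forms, sensitivity is the probable cause. We can also estimate whether each mark would have been visible at its cell line level. Please send any records of time to freezing, necrosis and mouse content, since delays can erode acetylation and mouse stroma contributes identical peptides.

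Next, I would submit acid extracts from nuclei isolated from 20 to 50 mg of viable, snap-frozen tumor, with protease inhibitors and 5 to 10 mM sodium butyrate during isolation. Aim for 5 to 10 µg of histones each. Including one cell line as both a gel slice and an extract will test the preparation effect directly.

If tissue is scarce, we could try targeted MS on any remaining digest. For under-labeled digests or further tumor slices, we would use 3 µL fresh 5% PIC per 10 µL of buffered peptides for 90 minutes at 37 °C, then recheck labeling. Immunohistochemistry is a good independent check because it distinguishes tumor cells from stroma.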